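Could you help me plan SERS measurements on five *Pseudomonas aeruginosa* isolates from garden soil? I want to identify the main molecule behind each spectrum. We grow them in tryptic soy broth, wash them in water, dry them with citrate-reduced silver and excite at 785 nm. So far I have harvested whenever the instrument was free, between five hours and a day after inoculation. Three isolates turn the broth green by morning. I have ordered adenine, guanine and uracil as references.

Add pyocyanin to that order, and stop letting instrument bookings decide the harvest time. Cells seem to give up their contents as they dry with the colloid, so washing does not guarantee a nucleobase spectrum. In a producing strain, pyocyanin can be the main signal in late exponential phase and negligible both earlier and the next morning. Your green flasks cannot tell you which spectra will contain it.

Begin with a growth series for every isolate. Inoculate to OD 0.15 and collect early exponential, late exponential and stationary cells, at roughly 3, 6 and 24 hours. Dilute or concentrate each collection to OD 0.3, with plate counts as confirmation. A severalfold excess of cells can reshape the spectrum, probably because the strongest adsorbers take the available silver, and rescaling will not repair that.

Pellet 1 mL, give it three water washes and add 80 µL of colloid. Leave 10 µL drops on foil for 90 to 180 minutes, keeping the time consistent. Read the ring with a spot of about 60 µm, or average many points around it.

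Prepare the four references on the same silver and judge the complete patterns. Look near 663, 735 and 799 cm⁻¹ for guanine-, adenine- and uracil-related signals, and near 1350, 1560 and 1600 cm⁻¹ for pyocyanin.

To trace the source, record colloid alone, uninoculated broth and the filtered third wash. Then centrifuge some cells mixed with colloid, without drying them, and test that supernatant. Peaks missing from all four but present with dried cells point to release on drying.

Finally, collect triplicates on three different days and settle on a harvest that repeats well. Six hours is a sensible first candidate. Report the main contributor by isolate and growth phase, because some isolates may show only nucleobases. Both the timing and the release explanation have a narrow evidence base, so rely on your own series and controls.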